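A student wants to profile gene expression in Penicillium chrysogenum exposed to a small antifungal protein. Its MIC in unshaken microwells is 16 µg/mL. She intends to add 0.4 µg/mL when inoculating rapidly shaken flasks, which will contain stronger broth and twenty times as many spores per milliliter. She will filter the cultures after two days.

Pilot the dose in the actual flasks, reaching well below MIC/100.

Question 1: Why might her planned MIC/40 fail?

Answer: Despite extra nutrients and spores, shaken cultures can lose all growth around MIC/60 and roughly 95% around MIC/130.

Question 2: How should she choose instead?

Answer: Since those figures may not generalize, she should halve from 1 to about 0.016 µg/mL, weigh harvests against untreated controls, and pick reproducible inhibition that leaves enough material.

Question 3: What if only the immediate response matters?

Answer: She should grow mycelium first, then try MIC/4 for one to three hours.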